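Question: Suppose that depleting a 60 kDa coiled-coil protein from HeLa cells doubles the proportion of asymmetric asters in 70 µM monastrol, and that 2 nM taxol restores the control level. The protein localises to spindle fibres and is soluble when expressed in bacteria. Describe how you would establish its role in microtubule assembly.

Model answer: All the functional evidence is a loss of symmetry and its reversal. Such evidence can look alike whether a process has lost a driver or a restraint. Taking these asters to mean overgrowth could therefore misclassify a driver as an inhibitor.

Depleting an assembly promoter can yield this very phenotype. The reason is unknown and reports conflict, so this protein needs independent tests. I would compare spindle regrowth after an hour on ice, including unrewarmed samples. I would follow absorbance at 340 nm with 1 µM protein, at tubulin concentrations below and above the assembly threshold, confirming filaments microscopically. For stabilisation, I would polymerise 12 µM tubulin for an hour without taxol, with up to 5 µM protein, chill for 30 minutes, and compare pelleted fractions against buffer. Agreement between cells and biochemistry would decide the role.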